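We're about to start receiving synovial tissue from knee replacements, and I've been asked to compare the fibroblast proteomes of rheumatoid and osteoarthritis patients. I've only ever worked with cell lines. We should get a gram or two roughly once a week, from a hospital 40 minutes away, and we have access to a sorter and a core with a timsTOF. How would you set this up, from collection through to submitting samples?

I'd cryopreserve the tissue as it arrives, then sort fibroblasts in balanced batches without culturing, since passaging erodes disease differences. Aim for at least ten patients per group, and practice on osteoarthritis tissue, which will be more plentiful.

1. Arrange ethics approval and consent, and record medication, age, sex and time since excision. Transport tissue in cold medium on ice.
2. Trim off fat, fix a piece for histology, and slowly freeze 1 to 2 mm fragments from several regions in CryoStor CS10. Store in liquid nitrogen.
3. Thaw both groups together and digest for about 30 minutes at 37°C with Liberase TL and DNase I, each at 100 µg/mL. Strain at 70 µm.
4. Sort live, podoplanin-positive singlets negative for CD45, CD31 and CD235a. Record CD90, since lining and sublining proportions differ between diseases.
5. Collect equal numbers, ideally 50,000 cells, wash three times in protein-free PBS in low-bind tubes, and freeze the pellets.
6. Submit everything together for low-input digestion, such as SP3, and randomized dia-PASEF with a pooled QC. Agree on buffers with the core and send two pilot samples first.

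Living cells change their proteins during digestion, so keep the timing identical. If your practice digests take hours, consider fixing fresh fragments first (0.1% paraformaldehyde, 2 hours, 4°C, then a PBS wash). This cartilage method may not suit synovium and rules out the usual live gate, so check yield, marker staining and protein identifications on split samples before committing.

If yields allow, sort lining and sublining cells separately to distinguish composition from cell state. If thawed recovery is poor, sort fresh and bank pellets. Early-passage culture is better when you also need functional assays.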